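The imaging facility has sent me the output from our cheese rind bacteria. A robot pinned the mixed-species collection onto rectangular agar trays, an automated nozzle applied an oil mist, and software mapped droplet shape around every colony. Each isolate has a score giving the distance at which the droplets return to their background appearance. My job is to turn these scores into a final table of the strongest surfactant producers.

These scores arise when surfactant leaves a colony, moves over the agar and alters the droplets that land there. The software is therefore measuring travel along with activity. In a chemically varied collection, a potent but poorly mobile compound could score low however precise the camera is.

My table needs a second column that does not depend on that journey. I will request matched, unsprayed trays from three independent cultures. I will pick each colony into 500 µL of sterile water, vortex for 10 seconds and even out the optical densities. Then I will image 20 µL drops after a minute on flat Parafilm. With water and 1% SDS controls, I can scale the diameters as (sample − water) / (SDS − water).

Pinned colonies are small, so a weak drop might just mean a dilute extract. I will retest discordant isolates from larger spots. There is too little evidence to predict how many ranks will shift, but plotting the columns against each other will show me. They will stay separate, labeled as reach and recoverable activity.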